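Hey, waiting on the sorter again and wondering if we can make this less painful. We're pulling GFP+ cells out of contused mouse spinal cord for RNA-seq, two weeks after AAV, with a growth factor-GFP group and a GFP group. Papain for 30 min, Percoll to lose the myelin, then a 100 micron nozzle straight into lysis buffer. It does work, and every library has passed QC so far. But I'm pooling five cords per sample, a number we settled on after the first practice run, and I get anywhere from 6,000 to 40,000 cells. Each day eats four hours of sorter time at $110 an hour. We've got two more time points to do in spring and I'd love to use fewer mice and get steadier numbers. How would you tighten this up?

You can probably drop to two or three cords, since 1,000 to 2,000 cells is plenty for low-input RNA-seq. First check that your 6,000-cell libraries match the biggest in genes detected and duplication.

Also compare existing yields and cell-type markers by vector. Cargo might change which cells turn green, making a different cell mix look like gene regulation. If the mix differs, sort within one cell type.

Before spring, process three cords per vector individually to size each group's pools, counting GFP+ cells before and after Percoll on an analyzer with counting beads. Variation beforehand within a group points to injection or digestion, so standardize segment length, papain activation and trituration. If Percoll is losing them, try myelin removal beads.

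To shorten sorts, gate on a live-cell DNA dye like DRAQ5, exclude dead cells with DAPI, and stop at 2,000 cells, balancing groups each day.

If you'll compare directly across time points, smaller pools and inputs become confounded with time, so keep the library kit unchanged and test treatment against GFP within each.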